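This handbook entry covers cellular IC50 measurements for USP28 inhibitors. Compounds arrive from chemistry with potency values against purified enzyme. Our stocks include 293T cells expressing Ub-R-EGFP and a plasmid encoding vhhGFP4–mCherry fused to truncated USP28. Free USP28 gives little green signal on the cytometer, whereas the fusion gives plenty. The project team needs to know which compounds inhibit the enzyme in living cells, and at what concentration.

1. Introduce R35Q into the nanobody before testing compounds. Unmodified vhhGFP4 binds so tightly that a fusion can preserve the reporter without catalysis, concealing inhibition. Numbering varies, so find the arginine preceding framework 2's conserved tryptophan.

2. Prepare active, catalytically dead and enzyme-free versions. The dead fusion defines the real background, which the nanobody alone understates.

3. Correct for expression, because abundance also affects brightness. Bin cells logarithmically by mCherry and fit mean EGFP against mean mCherry with a four-parameter logistic curve. Find M, the mCherry level at which EGFP crosses a threshold set from untransfected cells. Relative activity is M(reference)/M(test).

4. Require strong active signal well above the dead control. If the dead version remains bright, substitute E103Q for R35Q. If the active version resembles free USP28, binding is too weak, as happens with both mutations together.

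5. Verify that a validated inhibitor reduces EGFP, so that negative results are meaningful.

6. Dose stable pools for 16–24 hours and fit EGFP relative to untreated cells for IC50 values. Counterscreen against similarly tethered USP7 to expose nonspecific effects.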